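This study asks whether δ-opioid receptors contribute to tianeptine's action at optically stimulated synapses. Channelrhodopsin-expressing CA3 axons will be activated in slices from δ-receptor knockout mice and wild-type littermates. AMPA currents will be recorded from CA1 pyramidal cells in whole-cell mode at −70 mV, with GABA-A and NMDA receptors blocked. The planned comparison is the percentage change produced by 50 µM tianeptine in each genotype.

Base the primary comparison on cells recorded with 100 µM spermine in the pipette. However axons are stimulated, dialysis strips out the polyamines restraining calcium-permeable AMPA receptors. Because tianeptine appears to release that same restraint, omitting spermine could leave both genotypes unresponsive and falsely suggest that δ receptors are irrelevant.

Acquisition will begin at membrane rupture. Stability will be reported as mean amplitude during minutes 10–15 divided by mean amplitude during the opening 30 seconds. Values near one indicate stability. A late plateau alone will not qualify, since it can follow a doubling of the current.

The endpoint will be amplitude after 10–20 minutes of tianeptine relative to the predrug mean, with cells nested within animals. Enhancement under these blockers cannot be attributed to GABA-A disinhibition. Knockouts may lose only part of it because µ receptors may contribute, although direct µ enhancement remains disputed.

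Findings vary among laboratories, so interleaved spermine-free wild-type cells will test whether occlusion occurs here. These will be analysed separately.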